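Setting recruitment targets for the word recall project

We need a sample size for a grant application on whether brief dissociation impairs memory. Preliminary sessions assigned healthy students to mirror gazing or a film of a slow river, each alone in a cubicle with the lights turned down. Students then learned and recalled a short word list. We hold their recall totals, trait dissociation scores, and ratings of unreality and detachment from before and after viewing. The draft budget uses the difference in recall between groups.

1. Treat the river film as a weak induction. Watching passively in these surroundings can increase depersonalization/derealization (DPDR) among average and high dissociators, so the preliminary difference may understate any memory effect.

2. Estimate DPDR change within the film group across trait levels. If it climbed, a small recall gap is no reason to abandon the project.

3. Budget for controls who read a factual piece, such as a history of pottery, for equally long in the same cubicle and light. Reading appears to leave DPDR largely unchanged, though absorption can increase.

4. Pilot that arm with both states rated before and afterward, because support for reading is still thin.

5. Choose the smallest recall difference worth detecting and divide it by the standard deviation of recall to obtain d. For 80% power at a two-sided 5% level, recruit about 16/d² people per arm, or 100 for d = 0.4. Using a diluted difference is costly, since halving d quadruples recruitment.

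6. Apply no fixed correction to the old estimate, because the amount of dilution for memory is unknown.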